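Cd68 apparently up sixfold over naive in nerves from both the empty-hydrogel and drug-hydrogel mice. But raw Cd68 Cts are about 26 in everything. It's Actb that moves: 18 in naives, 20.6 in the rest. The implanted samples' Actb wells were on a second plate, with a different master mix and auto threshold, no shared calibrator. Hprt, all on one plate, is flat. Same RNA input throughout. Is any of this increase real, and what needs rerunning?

These data give no evidence of a real increase. The Actb shift of 2.6 cycles is itself about sixfold, so it accounts for the whole result. With equal RNA input and both Cd68 and Hprt flat, Cd68 normalised to Hprt comes out at roughly onefold.

The likeliest cause is the second plate, since a different master mix and auto threshold can both shift Cts. A real change in Actb is less likely, but you can't separate the two yet because plate and implantation coincide.

I'd do the following:

1. Reanalyse against Hprt now. Provided the Cd68 wells shared a plate and threshold, that comparison is valid and neither gene needs repeating.

2. Look at the Actb curves for a misplaced baseline or threshold. This may explain the gap, but matching thresholds won't make two master mixes comparable, so leave those values out.

3. Rerun only Actb if you want a second reference, which is worthwhile for publication. Put all groups on one plate, using the same cDNA, one master mix and one threshold, with duplicate or triplicate wells and a no-template control. If they won't fit, spread each group across plates and include two or three shared calibrator samples.

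4. If the gap disappears, normalise to the mean Ct of Actb and Hprt. If it persists, Actb is unsuitable for these samples, so replace it with another reference, such as Tbp or Ppia, after checking its stability.

For now, report no detectable change in Cd68 mRNA with either hydrogel at this time point. With no rise in the empty-hydrogel group, this also can't tell you whether the drug suppresses inflammation. If you expected a response to the implant, stain sections for CD68 with the gel and surrounding tissue attached, because macrophages at the interface are easily stripped off when nerves are cleaned for RNA.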